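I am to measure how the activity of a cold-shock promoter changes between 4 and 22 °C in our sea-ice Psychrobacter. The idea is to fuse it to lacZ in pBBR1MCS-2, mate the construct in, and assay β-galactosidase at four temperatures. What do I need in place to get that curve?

Every reading depends on the backbone establishing in this isolate. Although pBBR1MCS-2 has a broad host range, it fails in some Psychrobacter strains. That evidence is anecdotal, and labs get different results (it works in strain D2), so I need my own answer.

Before making the fusion, I'll mate the empty vector into our isolate, alongside the native-replicon shuttle pPS-BR if we have it. I want clear no-donor and no-recipient plates, and plasmid recovered from confirmed Psychrobacter colonies. If pBBR1MCS-2 passes, the reporter goes there. Otherwise I'll try the shuttle, keeping kanamycin in every culture.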